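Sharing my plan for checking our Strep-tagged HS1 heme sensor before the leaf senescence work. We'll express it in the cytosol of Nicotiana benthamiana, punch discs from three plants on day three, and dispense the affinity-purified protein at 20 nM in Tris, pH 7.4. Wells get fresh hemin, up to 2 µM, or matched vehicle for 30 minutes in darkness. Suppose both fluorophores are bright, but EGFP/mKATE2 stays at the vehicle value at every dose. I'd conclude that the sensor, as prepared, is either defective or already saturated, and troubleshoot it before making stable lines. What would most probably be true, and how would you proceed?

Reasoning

The first thing to settle is whether the added hemin reaches the sensor. In discs or crude extract, tissue barriers and competing proteins could intercept it, but affinity purification removes most of those. Some hemin will aggregate or stick to plastic in Tris. Still, 2 µM is a hundredfold excess over a sensor with nanomolar or tighter affinity, so nearly all of it would have to vanish. Fresh stock and 30 minutes should suffice, and HS1 binds ferric heme, so the absence of reductant is no explanation.

Could the readout conceal binding? Heme should quench EGFP much more than mKATE2. Hemin absorbs too little at these concentrations to cancel that change optically, and bright signals argue against background dominating, provided the detector is within range.

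That leaves the protein itself. It could load with heme in the cytosol or during grinding, then hold it through purification. However, loaded HS1 should be dim in green relative to red, so truly strong EGFP counts against saturation. Meanwhile, the Strep resin selects for the tag regardless of whether the cytochrome domain works. Molecules with two mature fluorophores and a faulty binding site would be recovered and look just as you describe.

I think your conclusion is sound, and I am fairly confident the problem would lie in the preparation. I lean toward defective binding or quenching over saturation, though less firmly, because brightness without a reference says little about occupancy.

Go ahead and troubleshoot before making stable lines. Run the same titration beside known responsive, heme-free HS1, made in bacteria if convenient. If that control responds and your protein stays near its quenched ratio, suspect preloading and strip the heme before retesting. If yours stays near the unquenched ratio, turn to the construct's sequence and the protein's integrity.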